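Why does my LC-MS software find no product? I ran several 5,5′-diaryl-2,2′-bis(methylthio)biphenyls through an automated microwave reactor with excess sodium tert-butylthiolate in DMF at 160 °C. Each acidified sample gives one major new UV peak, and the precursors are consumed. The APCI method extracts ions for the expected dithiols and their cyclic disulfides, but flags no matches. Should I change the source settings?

Widen your search first, because both targets assume that two sulfurs remain. These conditions can eject one, leaving a dibenzothiophene as the major product.

Reprocess the full scans for each precursor's mass minus 62.019, allowing for protonation, and see whether that ion tracks the UV peak. Confirm the formula by soft-ionization HRMS. Then check an isolated sample by NMR, where strongly deshielded bay protons ortho to the biaryl bond would support ring closure in the vial over fragmentation in the source. Generality has not been established, so verify every member separately.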